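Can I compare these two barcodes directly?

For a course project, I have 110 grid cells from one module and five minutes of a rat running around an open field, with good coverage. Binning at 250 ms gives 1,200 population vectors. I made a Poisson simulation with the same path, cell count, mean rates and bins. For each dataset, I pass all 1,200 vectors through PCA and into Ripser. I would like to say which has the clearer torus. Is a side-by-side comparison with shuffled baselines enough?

Best answer: Yes, that design answers your question.

The thing I look for in posts like this is how a long session was cut down to a manageable cloud. Keeping only the most active instants tends to flatter real grid cells, and keeping random instants tends to flatter Poisson cells. People who subsample therefore need to try both on each dataset, alongside a simulation with shared oscillations. You send every vector into Ripser, so there is no selection to bias the result and no reason to introduce one.

Use the same number of components, distance metric and coefficient field for both clouds, and compute up to H2. A torus should give two prominent H1 bars and one prominent H2 bar, all alive over a common range. Build each baseline by circularly shifting the cells' time series by independent amounts, then see how far those three bars exceed it. Regenerate the Poisson spikes a number of times so that one lucky run cannot settle the matter. State the duration and bin width with your conclusion, since it describes the data at that resolution.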